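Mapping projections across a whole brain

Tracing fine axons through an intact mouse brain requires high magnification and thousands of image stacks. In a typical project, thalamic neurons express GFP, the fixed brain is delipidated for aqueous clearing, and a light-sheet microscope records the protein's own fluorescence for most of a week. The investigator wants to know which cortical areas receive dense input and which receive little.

Include 1% (w/w) EDTP in the index-matching solution, the mounting gel and the imaging bath. This compound is sold as Quadrol and should not be confused with EDTA.

A compatible medium and gentle illumination may be insufficient, because GFP both bleaches under light and fades at room temperature. Areas recorded late can then seem weakly innervated. EDTP makes cleared tissue roughly half again as bright, modestly slows bleaching and reduces fading over days.

1. Combine, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water. Measure the refractive index and pH. Higher EDTP doses risk changing tissue dimensions, and neither triethanolamine alone nor ascorbate is an equivalent.
2. Rehearse the exposure schedule on adjacent slices with and without EDTP. Include a pH-matched control, since the additive is alkaline and GFP responds to pH. Image some regions only at the beginning and end to distinguish storage loss from bleaching.
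3. Calculate retention as final intensity divided by initial intensity, subtracting background from both and taking the baseline after equilibration. Check slice dimensions too.
4. Incubate the brain in the solution at 25 °C in the dark, replacing it daily until the tissue is transparent. Slices 200 µm thick brighten within an hour, but a whole brain needs much longer.
5. Embed in 2% agarose prepared in the same solution, and set it at 4 °C.
6. Fill the chamber with that solution as well. A bath lacking EDTP draws it out of the specimen during the run.
7. Acquire at the lowest useful exposure, then record the first tile again to see how much signal remains.

Protection is incomplete, its mechanism is unknown, and support for multiday use is mainly qualitative. Other fluorophores, Histodenz media and SDS-cleared specimens require separate pilots. The recipe is not intended for living or solvent-cleared tissue.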